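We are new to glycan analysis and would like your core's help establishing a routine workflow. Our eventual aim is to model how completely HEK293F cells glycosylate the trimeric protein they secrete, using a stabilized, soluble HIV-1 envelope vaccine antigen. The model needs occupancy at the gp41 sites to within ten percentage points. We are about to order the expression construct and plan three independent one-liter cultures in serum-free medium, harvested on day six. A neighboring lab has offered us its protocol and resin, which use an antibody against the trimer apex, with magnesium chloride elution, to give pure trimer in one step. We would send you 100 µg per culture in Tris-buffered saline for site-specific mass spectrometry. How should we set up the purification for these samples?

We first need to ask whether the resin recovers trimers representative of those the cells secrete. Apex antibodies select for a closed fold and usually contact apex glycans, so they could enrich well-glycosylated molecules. Does it help that our sites lie far away in gp41? Only if their occupancy is unrelated to capture. The resin keeps or rejects whole trimers, so if missing gp41 glycans accompany looser folding or missing apex glycans, we would discard the very molecules we need to count. We cannot tell how large that effect is, but nothing holds it below ten points, and all three cultures would share it while agreeing closely.

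What could capture the protein regardless of fold or glycans? A lectin would not, but a peptide tag largely would, and the construct has yet to be ordered. Tags also collect monomers and dimers, so we need a sizing step afterward.

We would order the antigen with a short C-terminal histidine tag, exchange each clarified harvest into binding buffer, and capture on nickel resin. Size exclusion in Tris-buffered saline then gives a trimer peak, from which you would send 100 µg per culture. As one precaution, we would confirm on a native gel that the pooled peak is trimeric. We are fairly confident that this represents secreted trimer better than the antibody eluate would.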